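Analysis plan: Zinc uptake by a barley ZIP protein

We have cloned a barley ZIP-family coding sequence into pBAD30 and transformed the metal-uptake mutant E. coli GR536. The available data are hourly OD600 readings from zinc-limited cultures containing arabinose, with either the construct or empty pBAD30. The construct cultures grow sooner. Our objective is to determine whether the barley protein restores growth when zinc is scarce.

We will validate the comparator before scoring rescue. GR536 carries prophage ϕ80, and intact pBAD30 promotes lysis that cloning-site disruption reduces, so even a useless insert could appear effective.

Plasmid-free, empty-vector, inactive-insert and candidate cultures will be read every six minutes. We will inspect linear plots for stalls below OD600 0.25, which hourly sampling can miss, and titre supernatants from that period on a ϕ80-sensitive lawn.

Poor growth confined to empty vector will be classed as a probable artefact. Complementation will require a zinc-limitation-specific advantage over an inactive-insert control that tracks the plasmid-free host without collapsing.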